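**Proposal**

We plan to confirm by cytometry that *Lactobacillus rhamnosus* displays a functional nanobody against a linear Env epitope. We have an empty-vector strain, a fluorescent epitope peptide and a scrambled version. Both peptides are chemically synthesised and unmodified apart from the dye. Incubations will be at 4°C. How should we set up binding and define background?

**Review**

Any negative probe invites the question of whether it binds by a route of its own, which would inflate the baseline and hide recognition. Uncoated plastic misleads similarly in light-driven disinfection, removing bacteria, probably by adhesion, that coated plastic leaves in suspension.

With enveloped particles, Env-deleted controls overstate background on lactobacilli, probably because producer-cell glycoproteins attach to lectins. That route requires sugars on the probe. Your synthetic peptides have none, and contain no producer-cell material.

The competing mannoside used in particle assays is therefore unnecessary. Use ordinary PBS with 2% BSA, apply equal peptide concentrations to both strains, wash, and read specific binding against the usual scrambled and empty-vector controls.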